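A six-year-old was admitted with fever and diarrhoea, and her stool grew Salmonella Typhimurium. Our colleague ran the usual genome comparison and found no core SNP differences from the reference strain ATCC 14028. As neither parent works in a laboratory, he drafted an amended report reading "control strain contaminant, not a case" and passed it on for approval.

The child should remain a provisional case unless independent evidence indicates contamination. Descendants of this strain circulate in food and animals with core genomes identical to stocks, so infection requires no laboratory connection. Find out whether and when the laboratories handling her stool used the strain, take a food and animal history, and test fresh stool independently. Inspect the assembly too: engineered markers indicate laboratory origin, newly acquired natural plasmids or prophages favour outside circulation, and their absence decides nothing. For now, report the source as unresolved.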